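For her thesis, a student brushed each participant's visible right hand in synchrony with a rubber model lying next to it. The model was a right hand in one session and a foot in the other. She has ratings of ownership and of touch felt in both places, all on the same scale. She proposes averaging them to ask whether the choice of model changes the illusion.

Write each participant's between-session differences as a + e for ownership and b + f for touch, where a and b are true effects and e and f are noise. Their average has expectation (a + b)/2.

With a wrong-sided hand, b can be near zero, so touch adds noise and obscures the ownership effect. Her control is a foot, which is expected to reduce both experiences. Both terms therefore carry signal, and averaging is appropriate. She should calculate each person's hand-minus-foot difference in average rating, D, and test t = mean(D)/[SD(D)/√n] on n − 1 degrees of freedom.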